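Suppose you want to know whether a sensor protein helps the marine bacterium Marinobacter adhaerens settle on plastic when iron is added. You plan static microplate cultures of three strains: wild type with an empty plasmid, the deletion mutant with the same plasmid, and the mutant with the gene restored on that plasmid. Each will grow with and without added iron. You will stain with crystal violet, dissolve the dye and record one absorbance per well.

**1. If the two empty-vector strains read alike, is the sensor dispensable?**

That does not follow. In static Shewanella algae cultures, the empty vector pSRK-Km raises baseline biofilm enough to hide a roughly twofold response. A heavy ring at the air–liquid interface probably swamps a difference on the well bottom. Whether Marinobacter behaves this way is unsettled, so assume neither neutrality nor interference.

**2. Which addition to the plate matters most?**

Add plasmid-free wild type and mutant, each with and without iron. This pair reveals a response hidden by the vector whatever the cause, although it does not repair the complementation comparison. Also photograph bottoms and rings separately before dissolving the stain, using strip plates to see the walls. Inspection suggests differences but gives no effect size.

**3. Which readings should decide the sensor's role?**

Run all five strains together and compare the two pairs. Expect matching baselines and iron responses if the vector is neutral, and then use all the totals. Otherwise, judge the deletion from the plasmid-free pair.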